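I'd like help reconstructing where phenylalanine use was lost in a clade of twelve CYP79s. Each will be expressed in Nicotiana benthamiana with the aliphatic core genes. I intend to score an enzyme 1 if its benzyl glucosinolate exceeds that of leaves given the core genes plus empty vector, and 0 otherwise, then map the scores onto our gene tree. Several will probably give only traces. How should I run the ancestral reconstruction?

Change the scoring first, because those zeros could invent evolutionary losses. An active CYP79 can abolish the benzyl glucosinolate seen with empty vector, as CYP79D2 does. An enzyme that merely matches your control might thus be making all of its signal.

Include CYP79D2 as a second control, keeping downstream strains and doses the same throughout. Measure all products with detection limits well beneath background, and publish the uncorrected concentrations with both controls and the pathway's name.

Give a 1 for a significant excess over empty vector. For traces, bound the contribution by max(0, M − B) and M, where M is the enzyme's mean and B the empty-vector mean, ignoring sampling error and assuming host production isn't raised. Code background-level signals as unknown.

Now reconstruct the ancestors, and repeat with the unknown tips set to 0 or 1 in each combination. Report the losses that survive every coding. Where a loss hinges on an unknown tip, hold that claim and assay the enzyme directly, starting with oxime formation from phenylalanine alone in microsomes.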